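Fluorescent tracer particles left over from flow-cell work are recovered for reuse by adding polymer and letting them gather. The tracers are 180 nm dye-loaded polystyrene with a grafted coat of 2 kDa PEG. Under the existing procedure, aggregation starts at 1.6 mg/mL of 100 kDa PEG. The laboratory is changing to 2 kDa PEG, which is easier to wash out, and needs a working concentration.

1. Multiply the old threshold by 40–50, giving about 65–80 mg/mL. Short chains flocculate such coated particles far less effectively than simple scaling predicts, so a severalfold increase will probably do nothing.
2. Dissolve the PEG at 300 mg/mL, leaving room for dilution by the sample.
3. Try final levels of 0, 40, 60, 80, 100, 125 and 150 mg/mL near 20 °C. The factor is thinly supported and may differ for these tracers.
4. Choose a dose just above the first that settles, because short chains give rapid bulk separation once past onset.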